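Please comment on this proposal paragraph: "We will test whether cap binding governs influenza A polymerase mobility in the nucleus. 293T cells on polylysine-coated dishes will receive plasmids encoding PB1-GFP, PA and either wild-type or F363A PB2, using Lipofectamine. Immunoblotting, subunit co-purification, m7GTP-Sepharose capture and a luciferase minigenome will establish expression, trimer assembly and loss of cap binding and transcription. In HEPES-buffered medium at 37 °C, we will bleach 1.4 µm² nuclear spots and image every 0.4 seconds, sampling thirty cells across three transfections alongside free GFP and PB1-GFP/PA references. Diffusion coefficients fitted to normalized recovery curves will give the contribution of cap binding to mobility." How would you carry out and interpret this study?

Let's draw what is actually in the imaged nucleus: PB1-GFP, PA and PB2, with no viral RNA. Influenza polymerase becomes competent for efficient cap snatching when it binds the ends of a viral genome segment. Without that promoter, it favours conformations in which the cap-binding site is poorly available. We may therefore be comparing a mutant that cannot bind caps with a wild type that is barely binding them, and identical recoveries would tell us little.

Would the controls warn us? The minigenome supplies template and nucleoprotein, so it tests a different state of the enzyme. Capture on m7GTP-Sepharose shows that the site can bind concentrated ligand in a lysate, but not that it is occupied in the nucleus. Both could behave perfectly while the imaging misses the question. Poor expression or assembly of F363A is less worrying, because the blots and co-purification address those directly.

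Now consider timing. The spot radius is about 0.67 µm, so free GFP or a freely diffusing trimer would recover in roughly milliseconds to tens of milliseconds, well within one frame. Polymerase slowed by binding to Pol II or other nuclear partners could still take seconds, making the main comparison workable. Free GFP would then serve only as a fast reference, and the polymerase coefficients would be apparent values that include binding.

We can handle the missing template by limiting our claim to RNA-free polymerase. But suppose F363A does recover faster. Would that have to mean cap binding? If contacts with Pol II or other slow partners set mobility, weakening any of them would speed recovery. Replacing an aromatic residue with alanine could disturb the surrounding domain as well as the cap pocket. Our controls cover viral subunits, caps and transcription, so a mutant that had also lost Pol II association would give every expected result. We would then credit caps with another interaction's effect.

I would make two additions. First, blot the PB1 purifications for endogenous serine-5-phosphorylated Pol II, comparing the amount per recovered trimer with wild type. Second, put an independent cap-pocket mutant, such as F404A, through the same assays, interpreting only mutants that demonstrably lose cap binding and keep Pol II. Normal mobility in such a mutant would argue against a major role for cap binding here, however fast F363A moves.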